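E. coli carrying an empty expression plasmid can grow poorly when the inducer anhydrotetracycline is added at inoculation. Nobody knows why, but a protein that really inhibits growth can pass unnoticed against such a control.

In flies, an inactivated blocker of synaptic release can slightly change a neuron's branching, perhaps because some activity remains. Used as the sole reference, it can make the working blocker's effect look smaller. Both controls imitate the treatment they are meant to reveal.

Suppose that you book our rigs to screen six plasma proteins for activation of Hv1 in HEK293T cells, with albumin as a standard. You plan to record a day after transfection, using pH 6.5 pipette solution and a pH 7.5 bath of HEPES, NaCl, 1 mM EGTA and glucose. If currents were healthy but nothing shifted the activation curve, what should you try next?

Before raising doses, examine what all your control recordings are exposed to. A background that already delivers the response leaves little for any candidate to contribute. Your counterpart of the induced empty plasmid or the disabled blocker is the EGTA bath, and it could turn real activators into false negatives. As with the bacteria, the conditions themselves must change, since an extra control would only expose the problem.

EGTA is not neutral in these cells. It shifts Hv1 activation by approximately −40 mV and wholly masks albumin. We advise repeating the screen with no chelator or added divalent ions, first confirming that 500 µM albumin gives roughly −45 mV. For each candidate, compare buffer and protein with and without 1 mM EGTA at the same pH. A hit that disappears in EGTA may still bind directly, so take it on to H140A channels, which bind zinc about 30-fold more weakly, and to FRET or single-molecule colocalization.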